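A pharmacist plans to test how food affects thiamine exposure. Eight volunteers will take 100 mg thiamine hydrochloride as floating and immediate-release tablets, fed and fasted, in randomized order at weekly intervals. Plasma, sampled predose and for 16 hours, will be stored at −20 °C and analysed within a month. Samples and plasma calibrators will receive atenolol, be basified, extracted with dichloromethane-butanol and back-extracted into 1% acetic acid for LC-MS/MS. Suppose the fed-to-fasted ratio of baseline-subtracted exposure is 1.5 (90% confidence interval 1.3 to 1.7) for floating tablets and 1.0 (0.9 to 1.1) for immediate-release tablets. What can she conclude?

Let's start with the extraction. Thiamine is a very polar cation and is unstable in alkali, so recovery may be incomplete, and atenolol won't track its chemistry closely. But our plasma calibrators get the same treatment, and any constant fractional loss cancels in a fed-to-fasted ratio. To manufacture 1.5, we would need fed plasma to raise the response substantially, perhaps through lipids affecting recovery or ionization. That should affect the immediate-release samples too, and their ratio is 1.0 with a tight interval.

Next we ask whether 16 hours captures the exposure. Food could delay absorption from the floating tablet and leave some of the tail unmeasured, but that would tend to shrink the ratio. Carryover should be small after a week, particularly with predose subtraction and randomized order.

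So we can conclude that food raises 16-hour thiamine exposure from the floating tablet by about 50%, plausibly 30 to 70%, while the immediate-release interval sits within the usual 0.80 to 1.25 equivalence limits. This fits longer gastric retention after a meal, feeding thiamine gradually to saturable transporters in the upper intestine. We haven't measured retention itself, though, and deciding which tablet delivers more requires comparing their exposures directly.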